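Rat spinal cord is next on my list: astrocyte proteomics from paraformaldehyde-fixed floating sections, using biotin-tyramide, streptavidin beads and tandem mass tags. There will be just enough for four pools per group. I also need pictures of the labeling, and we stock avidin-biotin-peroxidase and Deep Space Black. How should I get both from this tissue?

One use of the specimen seems to preclude another. But a well-retained molecule can ride out processing that alters everything around it. Pigmented rat eyes briefly fixed in formalin keep surprisingly much of the drugs measured in them, though nobody knows why.

For me the retained molecule is biotin, and the processing is avidin plus precipitate. Reserving a pool solely for pictures might throw away a good replicate.

In mouse brain, sections stained this way remain usable after hot SDS lysis, probably because avidin unfolds. I suspect cord will behave likewise, but must check. I'll stain one pool in every group and avoid permanent mounting. Each pool gets separate sonication in buffered 4% SDS with 1% deoxycholate, an hour at 99 °C, and its own channel. Stained pools should cluster with their groups, differing from unstained ones no more than those differ among themselves. If so, they stay in as replicates.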